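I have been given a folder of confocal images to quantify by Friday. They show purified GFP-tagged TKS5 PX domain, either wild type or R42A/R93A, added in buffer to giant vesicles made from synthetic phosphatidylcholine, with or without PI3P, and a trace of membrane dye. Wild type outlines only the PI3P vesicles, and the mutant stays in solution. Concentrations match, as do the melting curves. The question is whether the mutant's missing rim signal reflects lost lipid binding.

When would I distrust that reading? On endosomes, this double substitution takes away two things. R42A abolishes detectable phosphoinositide binding while leaving MT1-MMP association and most recruitment, whereas R93A leaves most lipid binding and abolishes association and recruitment. With cell images, I would need single mutants and partner co-immunoprecipitations before blaming lipids.

These vesicles, though, are synthetic lipid, and the only protein added is the purified domain. There is no partner whose loss could explain the dark rim. Wild type needs PI3P to bind here, and the matching melting curves argue against an unfolded mutant. The straightforward interpretation holds, and I need no new constructs.

I will find each vesicle's outline in the dye channel, measure GFP along the rim at the equator, and subtract the signal expected from the surrounding solution. Then I will compare the two proteins on both lipid compositions, using identical settings and summarising by independent vesicle preparation. If the numbers bear out the images, I will report that R42A/R93A loses detectable binding to PI3P-containing bilayers at this concentration.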